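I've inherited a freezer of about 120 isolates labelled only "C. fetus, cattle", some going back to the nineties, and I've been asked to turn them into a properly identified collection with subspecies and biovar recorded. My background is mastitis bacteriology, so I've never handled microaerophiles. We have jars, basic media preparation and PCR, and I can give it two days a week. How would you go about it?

I'd combine PCR with phenotyping, in batches of 12 over about four months.

1. Practise on reference strains of both subspecies and biovar intermedius, then include them in every run.
2. Scrape vials without thawing onto blood agar. Incubate at 37°C with microaerobic sachets for three to five days, allowing stragglers ten. Minimise bench time, and work at containment level 2.
3. Purify and immediately bank duplicates in 15 to 20% glycerol broth at minus 80°C.
4. Confirm species by nahE PCR, with ISCfe1 supporting subspecies venerealis.
5. Test 1% glycine tolerance and H2S (lead acetate strips over 0.02% cysteine broth). Subspecies fetus is typically positive for both, biovar venerealis for neither, and intermedius for H2S only. Read strips to day five, as the usual 72 hours can miss slow intermedius, and check remaining negatives by L-cysteine transporter PCR (714 bp for intermedius, 310 bp for venerealis).
6. Record each result separately and outsource sequencing of conflicts, because no subspecies test is perfect.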